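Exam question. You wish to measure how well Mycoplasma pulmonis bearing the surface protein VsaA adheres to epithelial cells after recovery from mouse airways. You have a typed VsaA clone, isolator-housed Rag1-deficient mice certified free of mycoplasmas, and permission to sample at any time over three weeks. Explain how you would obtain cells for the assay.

Model answer. Contamination by resident mycoplasmas is the natural worry, but the certified, isolated colony removes it.

The weak point is that the cells are characterised before a period of growth and used after it. If a trait is reset by random DNA rearrangement, a host that makes no antibody merely lets old and new forms coexist. Finding the old form at the end says little about purity.

M. pulmonis changes its Vsa protein by DNA inversion. A late isolate might thus include other Vsa types, whose stronger or weaker adherence would be credited to VsaA.

How soon this would matter here has to be measured. The warning comes from Borrelia hermsii, which switches by a different mechanism. On limited evidence, its clones usually give detectably mixed cultures after ten days in antibody-deficient mice, more readily than switching rates predict and for no established reason. Earlier harvest is advised, although the evidence for undetectable switching on day 3 comes from immunocompetent animals.

I would therefore retain some inoculum and run a pilot, sampling on days 3, 6 and 10. From each mouse I would type about 60 colonies, which gives a 95 percent chance of catching a variant present at 5 percent. I would then harvest on the first day with adequate yield, minimise growth in broth, and assay only isolates meeting a purity limit set in advance.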